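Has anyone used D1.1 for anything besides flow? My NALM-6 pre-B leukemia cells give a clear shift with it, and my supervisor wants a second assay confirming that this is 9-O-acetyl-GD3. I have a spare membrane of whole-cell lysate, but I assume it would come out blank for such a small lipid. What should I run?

Most people would try immunofluorescence next, but neither stain separates ganglioside from glycoprotein. Probe that membrane. D1.1 recognizes sugars and, like M-T6004, detects many proteins in pre-B leukemia lysates. Even their 9-O-acetyl sialic acids can survive blotting. Expect bands including one at roughly 75 kDa and one at roughly 100 kDa assigned to sialylated nucleolin. That assignment is indirect for D1.1, so check by blotting immunoprecipitated nucleolin from your cells. Your shift cannot be credited solely to lipid. Confirm the ganglioside by thin-layer immuno-overlay of lipids extracted without alkali.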